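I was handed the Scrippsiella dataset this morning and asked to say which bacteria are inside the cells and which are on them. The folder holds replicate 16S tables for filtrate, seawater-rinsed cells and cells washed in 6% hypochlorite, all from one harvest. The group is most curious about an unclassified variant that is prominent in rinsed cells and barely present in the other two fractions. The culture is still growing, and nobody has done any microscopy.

Bleach can deplete the reads of internal bacteria as well as those of surface ones. An endosymbiont can go from something like a third of the library to less than 5%, so I cannot locate this variant from its decline. The wash might damage DNA inside the host, or the organism might replicate inside and have a more abundant form outside. My replicates would agree in either case.

What can I say today? Its enrichment in rinsed cells over filtrate supports close association. I will quote the rinsed and bleached percentages, state that location is unresolved, and list those two explanations alongside plain surface attachment. I will not divide one percentage by the other to get an internal fraction. Nor can I correct for DNA damage, which is an untested suggestion arising from a single symbiont. Scrippsiella may behave differently.

My first job is to place the sequence in a tree. Landing among the chlamydiae or another obligately intracellular group would point toward replication inside a host. I then need 18S data, since that host could be an unnoticed protist.

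The real answer has to come from images. I will order a variant-specific probe and an antisense control for fluorescence in situ hybridization (FISH). A bacterium lying on top of a cell looks internal in a flat projection, so I need orthogonal views of confocal stacks. I will also request transmission electron microscopy for confirmation.

A few empty cells should not discourage me, because a taxon can dominate the reads while occupying a minority of hosts. I will survey many, then estimate load using digital PCR and FISH flow cytometry: bacteria per positive cell = taxon 16S copies ÷ (16S copies per genome × host cells × fraction positive). That counts attached bacteria too.

Finally, one harvest is too narrow when relative abundance can move more than threefold. I will schedule collections across the growth curve and fix cells each time.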